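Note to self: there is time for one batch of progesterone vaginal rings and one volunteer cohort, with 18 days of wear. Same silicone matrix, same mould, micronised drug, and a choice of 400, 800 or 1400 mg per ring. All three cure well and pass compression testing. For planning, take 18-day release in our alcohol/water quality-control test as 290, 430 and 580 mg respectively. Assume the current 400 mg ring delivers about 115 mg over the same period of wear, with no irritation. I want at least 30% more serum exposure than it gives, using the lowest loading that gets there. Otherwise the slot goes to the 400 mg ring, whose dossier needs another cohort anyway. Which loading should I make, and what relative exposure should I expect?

The quality-control figures give 1.48 times the current release at 800 mg and twice the release at 1400 mg. That is close to the square-root dependence expected when drug diffuses out through a growing depleted layer of silicone. On those numbers, 800 mg clears your target comfortably.

If a properly made 800 mg ring nevertheless barely raised serum levels, the likeliest reason would be that the body removes progesterone more slowly than the silicone can supply it. Alcohol/water is a generous sink, whereas vaginal fluid is scant and dissolves little progesterone. All three rings contain undissolved drug, so extra loading shortens the diffusion path without raising the dissolved concentration that drives absorption.

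Your own figures suggest this is happening. The current ring delivers 115 mg in wear against 290 mg in the test. With square-root kinetics, the test would release 115 mg in about three days, so diffusion through silicone accounts for only about a sixth of the 18 days needed in the body. Assigning the rest to transport outside the ring, which loading cannot improve, gives about 9% more delivery at 800 mg and 13% more at 1400 mg.

Alcohol might instead be speeding diffusion within the silicone, leaving release in wear more dependent on loading than that calculation allows. Some of that is plausible, but even the 1400 mg ring would need the matrix contribution to be about double my estimate to reach your target, and you have no evidence for that. Drug exhaustion offers no reason to load more, since about 70% remains after wear. Curing and compression results say nothing about absorption, and serum exposure should roughly follow delivered dose.

Make the 400 mg ring and use the cohort for its dossier, expecting the same exposure as now. I would forecast about 1.1 times that exposure from 800 mg and 1.15 times from 1400 mg. I am fairly confident that 800 mg would miss your threshold, and moderately confident that 1400 mg would too.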